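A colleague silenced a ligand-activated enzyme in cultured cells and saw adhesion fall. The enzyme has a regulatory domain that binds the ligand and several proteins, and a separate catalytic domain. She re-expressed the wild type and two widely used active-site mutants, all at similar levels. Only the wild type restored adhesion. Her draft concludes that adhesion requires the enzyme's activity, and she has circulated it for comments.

Both mutations sit in the same active site, so their agreement is weaker evidence than it looks. Each could shift the protein into the same conformation or weaken the same interaction, and neither defect need alter expression. The design leans toward finding that catalysis is required.

She should inactivate the enzyme by an independent route. The best addition is a single substitution at a residue that directly touches the activating ligand, avoiding motifs that may hold domains together. She should also express the complete regulatory domain alone. After depleting the endogenous enzyme through its untranslated region, she should match expression, measure every variant's activity and set those values beside adhesion.

Rescue and failure carry unequal weight. A single verified inactive variant that restores adhesion would outweigh both failures and reverse her conclusion. She would then need to look for residual activity that a bulk assay could miss, and preferably confirm with the fragment in knockout cells. Failure by every route would support her interpretation without proving it. The present draft should leave the requirement for catalysis open.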